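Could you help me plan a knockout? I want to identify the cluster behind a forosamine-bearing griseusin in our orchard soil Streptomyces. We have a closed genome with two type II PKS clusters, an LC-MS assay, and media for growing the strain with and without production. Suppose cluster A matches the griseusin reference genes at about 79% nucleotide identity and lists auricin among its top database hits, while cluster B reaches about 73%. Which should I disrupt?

Most people would disrupt A first, but moderate matches only give you a shortlist. In Streptomyces sp. CA-256286, the true griseusin producer scores lower on every reference gene, and only its competitor has the cluster for the related auricin among its top hits.

Try locating the sugar genes instead. Search the whole genome by tblastn with the spinosyn forosamine enzymes SpnO, SpnN, SpnQ, SpnR and SpnS. See whether the best hits group with a ketosynthase, chain length factor and acyl carrier protein. If only one cluster has both sets, provisionally assign it the whole molecule, backbone included. How well sugar genes predict the producer isn't established, so this is a hypothesis to test.

Results differ between labs, so compare both ketosynthase transcripts by RT-qPCR in your own matched producing and nonproducing cultures. A cluster that alone rises with griseusin is the likely source.

If these checks point to B, disrupt its ketosynthase first, look for product loss under producing conditions, and complement to see whether production returns.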